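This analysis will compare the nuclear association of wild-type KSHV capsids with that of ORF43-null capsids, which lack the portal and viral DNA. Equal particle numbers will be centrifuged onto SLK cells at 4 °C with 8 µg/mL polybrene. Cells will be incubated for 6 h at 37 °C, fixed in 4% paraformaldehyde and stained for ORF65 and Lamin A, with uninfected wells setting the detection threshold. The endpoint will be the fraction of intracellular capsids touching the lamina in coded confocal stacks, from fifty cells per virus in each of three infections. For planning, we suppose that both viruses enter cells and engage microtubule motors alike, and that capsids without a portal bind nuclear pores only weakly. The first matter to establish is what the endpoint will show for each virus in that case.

With equal entry and transport, both viruses should deliver capsids to the nuclear vicinity by 6 h. Wild-type capsids will then be retained at pores, whereas weakly bound mutant capsids will tend to detach and remain in the nearby cytoplasm. Confocal imaging cannot separate docking from very close proximity, so some undocked capsids will score as touching. That background applies to both viruses and should narrow the gap without erasing it, since most cytoplasmic positions are resolvably clear of the lamina. Comparing the three infections as replicates, we therefore expect a higher lamina-associated fraction for wild type and a lower, but nonzero, fraction for ORF43-null capsids.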